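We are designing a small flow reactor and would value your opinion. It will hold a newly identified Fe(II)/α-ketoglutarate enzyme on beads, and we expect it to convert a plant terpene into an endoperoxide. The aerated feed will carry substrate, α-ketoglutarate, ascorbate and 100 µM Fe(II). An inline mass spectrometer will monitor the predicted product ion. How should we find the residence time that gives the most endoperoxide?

What catches my eye is the iron in the feed, paired with a detector that reads only mass. At that concentration, the related enzyme NvfI yields a stable isomer instead of its endoperoxide, while it makes mainly the endoperoxide when no iron is added. Should your enzyme respond in the same way, you would optimise the reactor for the wrong compound and see an excellent signal throughout.

Prepare and immobilise the protein without EDTA. Run two portions of beads, one with your proposed feed and one with only the iron omitted. Collect both effluents, compare retention times by LC–MS at the product mass, and establish the structure of the unsupplemented product. Test a spare portion with 1 mM EDTA, as turnover without a supplement does not mean that no metal is involved.

Your beads might hold too little metal to work. In that event I would try about one equivalent of iron per enzyme, with no promise of success. Unless the two effluents contain the same product, optimise residence time with no iron in the feed.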